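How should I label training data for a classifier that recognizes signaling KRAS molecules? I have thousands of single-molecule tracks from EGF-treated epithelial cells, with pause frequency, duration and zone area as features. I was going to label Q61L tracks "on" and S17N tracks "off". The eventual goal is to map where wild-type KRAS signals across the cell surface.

Best answer: Change the "off" class first, or your map could come out inverted. KRAS pauses when it binds any slow partner. Its activator SOS1 is trapped around twice as much as BRAF after EGF, and S17N hangs on to SOS1. That is the likely reason this inactive mutant can pause more than an oncogenic one.

Use starved or receptor-inhibited wild-type as your low-trapping class. Then track SOS1 and BRAF under your stimulation conditions, and treat overall trapping as a mixture, Σ pᵢfᵢ, weighting each state's trapped fraction by the share of time spent there.

Avoid labeling individual pauses as signaling. Durations barely distinguish the partners, and SOS1 zones are only modestly larger, so compare distributions between regions. Call the output a trapping map until two-color imaging shows BRAF association above that of an inert membrane protein.

Reports from different labs are mixed, so test your own S17N. Heavy trapping, low GTP loading by pull-down and SOS1 colocalization point upstream, and SOS1 depletion tests the cause.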